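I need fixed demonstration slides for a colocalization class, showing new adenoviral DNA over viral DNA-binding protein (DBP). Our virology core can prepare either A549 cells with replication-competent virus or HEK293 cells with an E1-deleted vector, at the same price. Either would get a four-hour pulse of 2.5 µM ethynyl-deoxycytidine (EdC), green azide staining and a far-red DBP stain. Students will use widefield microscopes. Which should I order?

The two options apply one metabolic label to different hosts, as though the cell were just a container. But the cell has to turn that label into a substrate for DNA synthesis. Two lines can both support vigorous replication while only one incorporates the analog, probably because their kinases accept different ranges of molecules.

Your antibody channel is independent of that step, whereas your green channel depends on it entirely. In the wrong host, students would find little overlap and conclude that DBP sits apart from DNA synthesis. Which host is wrong has to be known from experience: EdC works in A549, but gives near-background viral labeling in HEK293 and HER911, even though the virus replicates in them.

So order the A549 slides. Don't compromise by putting the vector into A549, since it needs E1 supplied by the cell.

If the core later offers only the HEK293 option, have them replace EdC with 50 µM 5-vinyl-2′-deoxyuridine (VdU), from 16 to 20 hours after infection. After fixation, permeabilization and DBP staining, the slides need fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for four hours at 37°C. Specify that intercalating probe on the order, because everyday tetrazine dyes fail to show VdU, and request an infected, probe-only slide for comparison.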